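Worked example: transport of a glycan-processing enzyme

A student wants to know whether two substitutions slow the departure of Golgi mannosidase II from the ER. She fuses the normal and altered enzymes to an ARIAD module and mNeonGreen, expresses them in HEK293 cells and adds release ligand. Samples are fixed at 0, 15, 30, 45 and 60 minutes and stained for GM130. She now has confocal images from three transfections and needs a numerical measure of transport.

The appropriate measure is Golgi enrichment. Its one essential requirement is that exported protein collect in the marked region. Some cargo bound for the plasma membrane fails this requirement. GluN1/GluN2A receptors, for example, can appear at the surface within an hour while GM130 colocalization remains level, and they are better compared by surface staining. Mannosidase II, however, is a Golgi resident. It stays in the stack after arrival, close enough to GM130 to overlap substantially at confocal resolution.

The student should therefore outline each cell, threshold GM130 to make a mask and subtract background from the green channel. She then calculates:

Enrichment = mean intensity inside the mask / mean intensity in the rest of the cell.

Plotting enrichment against time, with transfections as replicates, allows each altered enzyme to be compared with the normal one. A slower climb with persistent ER fluorescence points to delayed export. Because experience with such readouts differs among laboratories, she should confirm that the normal fusion gives a clear increase before interpreting the others.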